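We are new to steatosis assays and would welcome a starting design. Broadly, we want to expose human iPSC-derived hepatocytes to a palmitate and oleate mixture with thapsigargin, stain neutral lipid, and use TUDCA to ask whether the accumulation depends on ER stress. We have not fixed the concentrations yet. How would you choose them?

Most groups would raise palmitate until the staining is strongest and test TUDCA there. Doing so can make an active compound look inert. At 200 µM palmitate, TUDCA fails to lower lipid, whereas at 0–50 µM it succeeds. Choose the dimmer assay, even at the cost of half or more of your signal.

Start with 500 µM TUDCA or vehicle. Follow with 0 or 50 µM palmitate, always accompanied by 25 µM oleate and 1 µM thapsigargin. Pair each load with wells containing just its fatty acids, so that subtraction gives the lipid due to thapsigargin. Add carrier-only and thapsigargin-only controls, use the same albumin everywhere, and quantify nuclei and lipid per cell at 18 hours.

Those numbers were established in a single line, so if you want a heavier load for yours, test it alongside and adopt it only if rescue remains clear.

Finally, plan a second intervention, either a pathway knockdown or an unrelated chaperone. Conclude that ER stress contributes when it, too, lowers the lipid together with the stress markers.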